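An aphid's needle-like mouthparts, frozen inside a leaf, point to the cell on which it was feeding. Liquid nitrogen poured straight onto the insect tends to knock it away and drag them out, so workers pour onto the leaf's opposite face. Even then, many attempts fail.

The general difficulty is that preparing a specimen can remove the very structure it was meant to preserve.

**Exercise**

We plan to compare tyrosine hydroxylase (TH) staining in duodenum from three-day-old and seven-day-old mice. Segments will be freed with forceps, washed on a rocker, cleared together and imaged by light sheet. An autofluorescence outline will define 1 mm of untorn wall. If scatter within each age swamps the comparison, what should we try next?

**Solution**

The plan assumes that whatever was attached before handling is still attached afterwards, although tugging and moving liquid can break a weak hold. Forceps and washes correspond to the nitrogen stream. The outer muscle corresponds to the aphid, because it takes something valuable when it goes, namely the richly innervated myenteric plexus. Affected segments lose total signal and probably mean intensity. Separately, bright axon bundles arriving from the mesentery raise the mean wherever the outline includes them. Either could obscure an age difference.

A missing aphid is obvious, but exposed submucosa passes for an ordinary gut surface, so revisit the images before adding animals. Blinded to age, build 3D surfaces from autofluorescence and TH, and rotate them to find where muscle ends. Keep only wall with complete myenteric and submucosal plexuses, checking doubtful patches in slices. Trace incoming bundles from outside and trim them away. Then divide summed TH intensity by the remaining wall volume, excluding mucosa and lumen.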